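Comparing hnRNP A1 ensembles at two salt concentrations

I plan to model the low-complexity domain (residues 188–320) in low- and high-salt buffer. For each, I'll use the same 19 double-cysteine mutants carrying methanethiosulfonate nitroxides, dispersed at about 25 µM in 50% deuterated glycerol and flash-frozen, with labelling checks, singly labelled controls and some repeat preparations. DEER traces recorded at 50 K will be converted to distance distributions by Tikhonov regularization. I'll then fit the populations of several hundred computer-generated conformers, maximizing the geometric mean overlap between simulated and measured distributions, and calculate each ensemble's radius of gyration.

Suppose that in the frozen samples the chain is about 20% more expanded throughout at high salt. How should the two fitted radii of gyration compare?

DEER has a limited distance window, from roughly 1.5 nm to 6–8 nm in a deuterated matrix, depending on trace length. A disordered chain of 133 residues has a radius of gyration of roughly 2.5–3 nm, so the most widely separated labels will have long-distance tails that Tikhonov regularization recovers poorly, especially after expansion.

To hide the change, though, most pairs would have to lie beyond that window, which is unlikely for 19 pairs within a chain this size. Because the expansion occurs throughout, pairs at short and intermediate separations report it too, and a shift from 4 to about 4.8 nm is readily measured. The geometric mean penalizes a poor match to any one distribution, so the fit will move weight towards larger conformers in any reasonably broad pool. Label and processing effects are largely shared between conditions.

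The high-salt ensemble should therefore have a radius of gyration about 20% larger, for example 3.0 nm against 2.5 nm, with some fitting uncertainty in the exact ratio.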